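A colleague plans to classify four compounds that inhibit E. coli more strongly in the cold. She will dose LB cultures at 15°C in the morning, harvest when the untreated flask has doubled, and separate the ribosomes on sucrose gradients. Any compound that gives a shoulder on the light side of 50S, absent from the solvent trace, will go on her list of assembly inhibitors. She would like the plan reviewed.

A gradient can gain a peak from a drug that has no ribosomal target. With this medium, temperature and harvest time, vancomycin at twice its minimum inhibitory concentration (MIC) yields a particle near 40S. Nobody knows what it is, and the evidence goes no further than that condition, but her rule would list a cell-wall drug as an assembly inhibitor.

She should measure MICs at 15°C and run solvent, vancomycin and chloramphenicol beside the four compounds, matching MIC multiples. She should add [14C]-uridine at dosing and read radioactivity and A260 at one and six hours. Wherever vancomycin shares the shoulder, its position shows nothing specific, and the earlier samples are the first comparison to try.

Promising fractions then need primer extension against matching solvent fractions, protein mass spectrometry and a washout chase. These tests have not been shown to separate the vancomycin particle from precursors, so the controls remain necessary. A claim of direct inhibition also requires intact bulk translation, cell-free translation and ribosomal protein synthesis.

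She should proceed with the added flasks and early harvest, and call her list a list of candidates.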